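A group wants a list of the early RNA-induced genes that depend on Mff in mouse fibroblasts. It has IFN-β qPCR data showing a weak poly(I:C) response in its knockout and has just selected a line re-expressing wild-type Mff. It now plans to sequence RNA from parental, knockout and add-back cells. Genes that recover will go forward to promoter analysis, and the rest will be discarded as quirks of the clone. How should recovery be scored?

For a gene reduced in the knockout, let P, K and A be its stimulated expression in parental, knockout and add-back cells. Recovery is R = (A − K)/(P − K). Reading R near zero as a clonal effect assumes that the added Mff can signal.

Now trace where A comes from. Induction follows MAVS clustering, which is supported by Mff unphosphorylated at serine 146. AMPK phosphorylation shifts Mff toward fission. A total-protein blot counts both forms, and restored fission can come from the phosphorylated one, so neither tests the assumption.

Stable wild-type Mff can become excessively phosphorylated. Then A approaches K, R approaches zero, and true targets, including IFN-β, are thrown away before promoter analysis begins.

It follows that A should come from transient wild-type expression, with vector-matched and unstimulated controls, or from stable S146A if normal AMPK regulation is unnecessary. Before sequencing a wild-type add-back, compare its phosphorylated-to-total Mff ratio with the parent's. For either design, confirm IFN-β recovery at about eight hours, since this mechanism rests on limited evidence. Only then calculate R.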